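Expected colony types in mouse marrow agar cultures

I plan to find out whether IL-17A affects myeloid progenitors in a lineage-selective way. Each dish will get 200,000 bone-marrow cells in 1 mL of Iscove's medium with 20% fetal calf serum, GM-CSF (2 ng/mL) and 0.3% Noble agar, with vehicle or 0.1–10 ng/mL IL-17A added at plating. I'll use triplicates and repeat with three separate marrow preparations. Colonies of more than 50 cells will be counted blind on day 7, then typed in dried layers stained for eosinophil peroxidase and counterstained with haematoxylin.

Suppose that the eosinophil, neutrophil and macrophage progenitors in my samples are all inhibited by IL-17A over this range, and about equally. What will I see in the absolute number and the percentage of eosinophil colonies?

The absolute number of eosinophil colonies per dish will fall, while their percentage of all colonies will stay about the same as with vehicle.

GM-CSF supports colonies from all three kinds of progenitor. If IL-17A reduces each by the same proportion, the eosinophil count and the total shrink together, leaving their ratio unchanged. As an illustration, a vehicle dish with 150 colonies, 15 of them eosinophilic, is 10% eosinophil. With 50% inhibition you would have about 75 colonies, seven or eight of them eosinophilic, which is still about 10%. The same holds at each dose, however strong the inhibition, as long as enough colonies remain to score.

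Because eosinophil colonies are a minority, their percentage will wobble from dish to dish, but it should show no consistent trend with dose across your three marrow preparations. Report both measures for each colony type. Falling numbers with steady proportions are what you expect from inhibition that is not lineage-selective.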